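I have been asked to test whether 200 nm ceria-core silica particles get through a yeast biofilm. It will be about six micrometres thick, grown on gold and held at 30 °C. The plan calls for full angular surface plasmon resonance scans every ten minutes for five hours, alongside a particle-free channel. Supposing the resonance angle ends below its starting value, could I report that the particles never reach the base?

I would be measuring arrival through a net change, in a material that the arriving particles may themselves alter. Whenever one number adds a gain to a loss, the loss can hide the gain or even reverse its sign.

Here that number reflects only the bottom 300–400 nm. Particles entering this zone push the angle up, while any loosening of the film pulls it down. In a bacterial film the angle can sink for around eight hours whether particles penetrate or not, probably because of such loosening. I don't know that yeast behaves alike, but if it does, I could report a barrier where there is none. Nor can I fall back on the waveguide feature, which can be faint and vanish during exposure.

So a lower angle would settle nothing. My early indicator should be the reflectivity at the dip minimum, since scattering near the gold makes the dip shallower. I'll inject once angle and reflectivity have levelled off, fit each dip without rescaling the scans, and subtract the particle-free channel's change. Penetration should appear as a sustained rise beyond replicate variation, even while the angle drops. Restructuring can raise reflectivity too, so to establish the reading in yeast I'll extend one run to 48 hours and check particle depth by confocal imaging.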